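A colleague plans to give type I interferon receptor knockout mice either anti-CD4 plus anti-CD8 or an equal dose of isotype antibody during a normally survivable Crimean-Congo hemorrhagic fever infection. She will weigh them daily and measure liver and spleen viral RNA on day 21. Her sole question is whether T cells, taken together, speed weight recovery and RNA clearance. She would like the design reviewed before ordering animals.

The telling detail is her choice of endpoints, which are weight and late RNA for the T-cell population as a whole.

Two groups become misleading in this model when survival is used to decide whether T cells matter. Mice missing both subsets can survive better than mice missing just one, so an unremarkable survival curve can conceal a need for each. That ordering does not appear in every lab's work, and a claim about survival or individual subsets would require her to check it with separate CD4 and CD8 arms.

She is making neither claim. Combined depletion does reveal the effects she is after: weight loss becomes deeper and longer, and survivors carry more viral RNA at three weeks. Single depletions would double her groups to answer a question she has not asked.

She should match sex and cohort, verify depletion in liver, and report any deaths, since day 21 values come only from survivors. Her conclusion should refer to RNA, which does not demonstrate infectious virus. I approve the two-group design.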